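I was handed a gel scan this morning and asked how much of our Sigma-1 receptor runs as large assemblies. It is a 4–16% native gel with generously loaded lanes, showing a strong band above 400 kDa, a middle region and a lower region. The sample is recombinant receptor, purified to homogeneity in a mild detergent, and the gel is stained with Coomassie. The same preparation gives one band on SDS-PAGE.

Should the top band count? I would doubt it on an immunoblot of heavily loaded RIPA lysate. There, the antibody can pick up something else near the top of a native gel despite behaving perfectly on SDS-PAGE, and that signal remains in knockout cells. Including it exaggerates the oligomer share.

That problem requires other cellular material and an antibody to react with it. This is pure protein, stained directly, so neither is present. Purified receptor can also form real assemblies of this size in mild detergent. I have no reason to discard the band or ask for a knockout sample.

I will do ordinary densitometry. After checking that the scan is not saturated, I will subtract the local baseline and integrate the top (T), middle (M) and lower (L) regions. The large-assembly fraction is T/(T + M + L), calculated for each lane. I will report all three shares as a description of this preparation in this detergent, without assigning subunit numbers from migration alone.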